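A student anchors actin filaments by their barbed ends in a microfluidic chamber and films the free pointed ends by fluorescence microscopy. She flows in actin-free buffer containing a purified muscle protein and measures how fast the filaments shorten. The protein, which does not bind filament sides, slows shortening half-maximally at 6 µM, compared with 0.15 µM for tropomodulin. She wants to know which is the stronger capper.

**Is her protein 40-fold weaker?** Only against subunit loss. Blocking addition is a separate activity that can require roughly a hundredfold less protein, so the ranking could reverse.

**What should she film next?** She should film pointed ends growing in 2 µM actin, titrating each capper from low nanomolar upward. Fitting relative rate to r = 1 − A·c/(K + c), with concentration c and maximal inhibition A, gives the apparent dissociation constant K.

**Could she just divide 6 µM by 100?** No. The gap is known from one protein family in vitro, and hers may be weak in both assays.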